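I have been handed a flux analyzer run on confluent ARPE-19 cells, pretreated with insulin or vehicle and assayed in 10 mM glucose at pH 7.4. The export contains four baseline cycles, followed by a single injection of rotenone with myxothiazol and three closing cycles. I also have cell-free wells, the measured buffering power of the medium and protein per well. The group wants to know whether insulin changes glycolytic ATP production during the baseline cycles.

Is there any reason to distrust the ordinary conversion? I know it can overstate maximum capacity when respiration has been blocked and monensin added. Under that treatment, even cells without sugar can appear to make glycolytic ATP, and I would want matched sugar-free wells to see how much.

These rates, though, come from before the injection, and the plate never received monensin. The closing cycles only supply nonmitochondrial oxygen consumption. That background has no place in this calculation, so I will proceed as usual.

1. I will subtract the cell-free readings and average the stable baseline cycles for each well.
2. I will divide acidification in mpH/min by buffering power in mpH/pmol H⁺, which gives total proton production in pmol/min.
3. I will take baseline oxygen consumption minus the rate after the inhibitors as mitochondrial oxygen consumption.
4. I will multiply that by 0.95, the approximate factor for glucose at pH 7.4, and subtract the product from total proton production. This is the correction that matters most here. The cells are respiring, and their CO₂ acidifies the medium, so an effect of insulin on respiration could otherwise pass for an effect on glycolysis.
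5. I will count one ATP for each remaining proton and divide by the protein in the well, giving pmol ATP/min/µg.
6. I will average the replicate wells and compare insulin with vehicle, treating this plate as one independent experiment.

The conversion assumes negligible growth and is validated for glucose, which suits a short assay on these confluent cultures. I will report the values as baseline glycolytic ATP production, with no further subtraction and no request for extra controls.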